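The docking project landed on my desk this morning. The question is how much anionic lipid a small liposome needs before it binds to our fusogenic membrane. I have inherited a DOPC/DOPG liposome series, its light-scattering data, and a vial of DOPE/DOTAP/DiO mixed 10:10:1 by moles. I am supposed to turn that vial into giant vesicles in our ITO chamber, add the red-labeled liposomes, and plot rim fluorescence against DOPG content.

Every point on that plot needs a clean giant vesicle, so I should think about growth first. One part in 21 makes DiO nearly 5 mol%, enough to alter how the lipids assemble. Unlabeled DOPE/DOTAP would remain lamellar on my bench, whereas this stock can form bridges between its layers there. Bridged layers presumably cannot lift off, however fluid they are. I therefore need to grow them cold, where the full mixture is lamellar.

It would be tempting to treat this as just another charged film. Yet plasma and a stronger, faster field without chilling would leave me a few floating multivesicular objects and no docking curve.

I'll set up the cooling before anything else, with a probe on the chamber. Then I'll deposit around 15 µL of a 1 mg/mL chloroform solution on ITO cleaned with nitrogen plasma, and give it 15 minutes under vacuum. The chamber gets a 1 mm spacer and 150 mM sucrose, followed by three hours of AC field at 3 ± 1 °C. I'll raise the amplitude from our DOPC value one cold preparation at a time, noting numbers and diameters in case the vesicles become too small.

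For viewing, I'll leave 1 mg/mL avidin on the glass for 10 minutes and rinse it. The harvest goes into glucose of equal osmolarity for half an hour at 20 °C, and only what settles gets counted. An empty coverslip sends me to the temperature record before I question the coating. I'll keep vesicles that look taut or carry fluid domains about twice as bright as the rest.

After that I can add each liposome sample at equal lipid concentration and measure background-corrected rim intensity at room temperature, remembering that fusion could contribute too.

Neither the mechanism nor the best temperature is proven. A matching uncooled preparation will tell me how much chilling matters for this vial.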